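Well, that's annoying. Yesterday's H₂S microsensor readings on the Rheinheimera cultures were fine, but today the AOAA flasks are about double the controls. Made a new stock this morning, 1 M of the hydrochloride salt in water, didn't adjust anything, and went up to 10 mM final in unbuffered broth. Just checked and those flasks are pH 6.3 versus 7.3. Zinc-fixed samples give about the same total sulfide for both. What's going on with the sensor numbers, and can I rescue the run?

The unneutralized hydrochloride acidified your broth, and the sensor detects only dissolved H₂S, not HS⁻. With a pKa near 7.0, about 33% of the sulfide is H₂S at pH 7.3 and 83% at pH 6.3. That predicts a 2.5-fold higher reading at equal total sulfide, close to what you see.

You can rescue the measurements, but the inhibitor comparison needs repeating.

1. Record each flask's pH and temperature now, and keep the zinc-fixed totals as your main result.
2. Convert the readings using total sulfide = H₂S × (1 + 10^(pH − pKa)). The factors are about 1.2 for AOAA and 3.0 for controls, assuming you calibrated in acid. Adjust the pKa for temperature and salinity, and correct only time points with a known pH.
3. Don't conclude that AOAA has no effect, because the lower pH can change growth, production and gas loss. Neutralizing now won't undo that.
4. For the repeat, bring the stock to about pH 7 with NaOH and buffer all flasks with 50 mM MOPS at pH 7.3. Check the pH after dosing and at the end.
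5. Try 0.1, 1 and 10 mM AOAA and track OD, since 10 mM may impair growth. A drug-free flask at pH 6.3 will show how much the acid alone contributed today.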